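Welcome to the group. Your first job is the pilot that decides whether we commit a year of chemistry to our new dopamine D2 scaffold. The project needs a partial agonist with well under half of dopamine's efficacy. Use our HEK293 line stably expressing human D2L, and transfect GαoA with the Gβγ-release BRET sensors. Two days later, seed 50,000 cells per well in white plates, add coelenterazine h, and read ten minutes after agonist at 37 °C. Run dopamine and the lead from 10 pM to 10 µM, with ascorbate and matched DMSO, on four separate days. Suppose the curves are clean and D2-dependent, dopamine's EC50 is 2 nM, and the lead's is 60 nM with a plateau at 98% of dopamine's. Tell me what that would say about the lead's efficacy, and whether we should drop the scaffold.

A 98% plateau looks like full agonism, so let me see what could make that misleading. Off-target activity is covered by the D2 dependence, and ascorbate and matched DMSO deal with dopamine oxidation and vehicle effects. Your top dose is over a hundred times the lead's EC50, so the plateau is well defined. The thirtyfold potency gap doesn't settle efficacy, because it could come from affinity alone.

What we haven't measured is whether this assay could show a partial agonist as partial. A stable line may express far more receptor than it needs, and D2 couples very efficiently to Go. Although Gβγ release is close to the receptor, the sensor pool is finite, so a weak agonist occupying most receptors could reach the same ceiling as dopamine occupying a few. Some labs see this with GαoA and others don't. Dopamine's 2 nM EC50, against a low-affinity binding constant typically in the high nanomolar to micromolar range, suggests such reserve without proving it. Four consistent days would simply reproduce that ceiling, and we could discard exactly the compound we wanted.

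The cheapest way to find out is to run aripiprazole, an established low-efficacy D2 partial agonist, beside dopamine and the lead. If it plateaus low while the lead stays at 98%, the lead is very likely too efficacious. If it also approaches dopamine, the assay cannot make our decision. In that case I would reduce the receptor pool with an irreversible antagonist such as phenoxybenzamine until dopamine's maximum falls, then fit the curves with an operational model to estimate relative efficacy.

So I'm confident that your result would show the lead is an agonist, but it would leave open whether its intrinsic efficacy is well under half of dopamine's. I would keep the scaffold and hold the year of chemistry until that comparison is resolved.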